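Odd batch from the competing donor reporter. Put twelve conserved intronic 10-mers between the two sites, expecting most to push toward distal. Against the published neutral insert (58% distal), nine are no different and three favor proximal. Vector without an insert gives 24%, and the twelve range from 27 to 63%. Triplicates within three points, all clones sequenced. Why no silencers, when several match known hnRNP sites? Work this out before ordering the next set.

You may have plenty of silencers, hidden by a reference that is itself silencing. The published insert takes distal use from 24% to 58%, which is just what a silencer between competing donors should do. Against empty vector, none of your twelve favors proximal.

- My first bet is that the reference is active in this reporter. Published neutral inserts may have been screened only for exonic enhancers and silencers, so they can carry an intronic motif, or gain one at the cloning junctions. Your nine would then be comparable silencers, and the other three weaker or inactive. The fix is a new baseline.
- Alternatively, adding any 10 nt shifts the choice through spacing or disruption of an existing element. Then 58% is a fair baseline, and the three may be enhancers. One insert giving only 27% makes this less attractive, but doesn't exclude it.
- Clustering near 60% could also reflect a ceiling that hides differences in strength. A known strong silencer would show whether the reporter can go higher.

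Hold the next set and make six to nine unrelated 10 nt controls, since some shift splicing without a recognized motif. Screen them and the published insert for exonic and conserved intronic motifs across both junctions. Add point mutants that break the hnRNP motifs in two candidates, and run everything alongside empty vector and the published insert.

If the new controls and mutants fall toward 24%, you have silencers and can rescore your existing data against the controls' mean and spread. If they stay near 58%, suspect the insertion itself and move the cloning site. Either way, pair future candidates with their own mutants.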